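Even with a cytometer's ultraviolet laser off, the inhibitor trans-Ned 19 can shine into the green reporter channel. Treated cells with no reporter then cross a threshold set on untreated ones, giving a reproducible but false increase in positives.

In NMR of fecal extracts, sharp metabolite peaks can sit on a broad background that varies among samples. Integration adds it to each peak, overstating concentrations and risking spurious group differences. Both measurements credit the target with a foreign signal that differs between samples.

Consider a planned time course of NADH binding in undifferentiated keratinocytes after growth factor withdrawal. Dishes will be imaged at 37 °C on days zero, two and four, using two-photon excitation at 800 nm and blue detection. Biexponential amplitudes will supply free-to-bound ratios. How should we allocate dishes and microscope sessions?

The schedule assumes that only the target changes within the detection band. If another source changes too, its history will be written into the time course. Here keratin stands where the inhibitor and the broad baseline stood. Its blue emission overlaps mitochondria, and its 1.5 ns decay fits comfortably into the component called bound NADH. Accumulating keratin would therefore resemble increasing binding. Unlike the cytometrist, however, we have no matched living cells lacking the target, so controls can expose the bias but cannot correct it.

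Book a preliminary session to sweep 725–810 nm in keratinocytes and fibroblasts. Expect keratin interference to increase sharply from about 780 nm, and fix one wavelength within 720–750 nm for all three imaging days. Allocate sister dishes for keratin immunoblots at every time point and, if possible, dishes for keratin 5 and non-targeting silencing. Compare amplitude-weighted mean lifetimes, labelling any free-to-bound ratio as apparent.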